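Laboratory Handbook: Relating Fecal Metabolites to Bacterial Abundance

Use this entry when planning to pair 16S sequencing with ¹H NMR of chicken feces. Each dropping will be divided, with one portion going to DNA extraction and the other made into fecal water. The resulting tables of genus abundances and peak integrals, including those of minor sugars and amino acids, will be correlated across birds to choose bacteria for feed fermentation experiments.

Ultrafilter all the fecal water before recording spectra. Otherwise, the integrals include a broad background, chiefly at 1–5 ppm, whose variation between samples could create or conceal correlations.

1. Rinse each 3 kDa unit ten times with 500 μL of water (14,000 × g, 5 minutes each). This removes glycerol that would contaminate the spectrum.
2. Load 350 μL of fecal water and centrifuge for 30 minutes at 14,000 × g and 4 °C. The filtrate has little or no background, so it can be integrated routinely.
3. Prepare every bird's sample identically, because differences between preparations could pass for biology.
4. If absolute amounts matter, determine recovery from a spike added before filtration, since the membrane may hold metabolites back.
5. Reserve baseline subtraction for projects that cannot filter everything. It generally lowers concentrations and leaves chicken baselines less consistent than filtration does. A level baseline does not establish accuracy, so pursue an association from subtracted spectra only after confirming it at nearby window widths and in filtered aliquots.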